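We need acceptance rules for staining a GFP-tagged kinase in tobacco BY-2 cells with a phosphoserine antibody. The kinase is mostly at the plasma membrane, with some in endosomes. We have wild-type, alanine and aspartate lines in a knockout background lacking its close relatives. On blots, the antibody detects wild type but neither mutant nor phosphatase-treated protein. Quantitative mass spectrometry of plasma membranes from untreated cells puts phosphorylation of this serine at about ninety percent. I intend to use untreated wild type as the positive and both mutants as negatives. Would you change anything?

Your plan is sound. Untreated wild type makes a misleading positive when the phosphorylated form is a short-lived minority located away from most of the protein. In that case a bright membrane can properly remain unstained, and the modified pool may need trapping before it shows. Your mass spectrometry says that the membrane pool itself is almost entirely phosphorylated. Staining should follow GFP there, and you have no need for a trafficking inhibitor.

An aspartate line can also stain when an antibody accepts the substitution as its epitope. Yours does not on blots, so keep that line among the negatives.

1. Harvest wild type, both mutants and the untransformed knockout at the culture age used for mass spectrometry. Fix them promptly and in parallel, with phosphatase inhibitors in the buffers.
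2. Use identical wall digestion, permeabilization and antibody dilutions throughout. Include a wild-type sample without primary antibody to reveal secondary background and GFP bleed-through.
3. During setup, treat one fixed wild-type sample with phosphatase and another with buffer alone. The enzyme should remove the staining.
4. Image everything with the same unsaturated settings. Outline membranes using GFP, or a transmitted-light image for the knockout, and measure background-subtracted antibody intensity and colocalization with the tag.
5. Compare cells of similar GFP brightness, so that low mutant expression cannot pass for specificity.
6. Repeat on independent cultures, and set cutoffs from the separation between wild type and the negatives.

Accept a run when untreated wild type shows membrane staining that follows GFP and the negatives remain near background. Reject it when wild-type membranes are blank or a negative reproduces their pattern.

If wild type fails to stain, troubleshoot fixation, phosphate loss, antibody access and epitope masking. You already know that the phosphate is at the membrane in these cells, so a blank membrane means the assay has missed it.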